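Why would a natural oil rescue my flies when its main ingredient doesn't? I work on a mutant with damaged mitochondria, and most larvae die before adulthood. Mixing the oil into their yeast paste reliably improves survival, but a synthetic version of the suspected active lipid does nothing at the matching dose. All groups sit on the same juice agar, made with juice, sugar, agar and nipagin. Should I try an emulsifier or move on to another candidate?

**Best answer:** First repeat the experiment with and without nipagin. This preservative can harm mitochondria. If your synthetic preparation is mildly toxic too, the combined burden could erase its benefit while the oil still works. Sharing the agar across groups doesn't cancel an interaction with one treatment.

On each agar, test no supplement, synthetic lipid and oil in both mutants and healthy flies. Check the paste for preservatives, and keep dose and delivery unchanged. Start with at least five fresh plates of 25 first-instar larvae per condition, and record microbial growth.

For each agar, benefit is supplemented minus unsupplemented survival. Masking is benefit without nipagin minus benefit with it. Estimate its confidence interval using plates as replicates.

If the lipid beats the unsupplemented control on nipagin-free agar, it is sufficient under those conditions. Reduced survival in healthy flies suggests adverse effects. If removal helps every group equally and the lipid still fails, investigate purity, dose and uptake.

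The evidence comes from one fly mutant and the mechanism is unproven, but checking is cheap.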